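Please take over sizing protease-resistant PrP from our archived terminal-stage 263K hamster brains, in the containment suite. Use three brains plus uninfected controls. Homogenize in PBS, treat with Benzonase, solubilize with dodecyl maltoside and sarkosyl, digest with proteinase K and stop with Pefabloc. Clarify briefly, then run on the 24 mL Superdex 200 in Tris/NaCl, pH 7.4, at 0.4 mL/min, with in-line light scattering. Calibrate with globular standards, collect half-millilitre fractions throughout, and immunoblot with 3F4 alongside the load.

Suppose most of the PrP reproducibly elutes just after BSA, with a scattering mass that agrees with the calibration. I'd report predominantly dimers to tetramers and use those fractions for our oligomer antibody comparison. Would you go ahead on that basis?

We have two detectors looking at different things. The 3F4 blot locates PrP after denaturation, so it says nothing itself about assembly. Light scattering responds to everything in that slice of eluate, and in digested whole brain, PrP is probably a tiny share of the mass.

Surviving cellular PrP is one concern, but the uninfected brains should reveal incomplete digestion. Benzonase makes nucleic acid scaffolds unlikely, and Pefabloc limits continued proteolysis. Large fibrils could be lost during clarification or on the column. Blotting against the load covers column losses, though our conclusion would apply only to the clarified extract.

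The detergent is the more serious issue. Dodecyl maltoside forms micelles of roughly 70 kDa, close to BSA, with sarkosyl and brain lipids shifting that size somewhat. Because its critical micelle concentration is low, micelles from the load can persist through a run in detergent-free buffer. They could vastly outnumber PrP particles and supply a scattering mass that matches the calibration by themselves.

That leaves elution position, which measures size only if PrP does not stick to the column. Is that safe to assume? Resistant PrP from terminal brain is normally aggregated and sticky, and our running buffer contains no detergent. A large particle would outrun the micelles keeping it soluble and could adsorb to the matrix. When those micelles caught up, they could release it and carry it out near BSA, though results on this effect differ between labs. Recovery against the load might be good, all three brains would agree, and we would be comparing oligomer antibodies on large multimers. Sizes can vary between preparations, so we need a measurement that involves no column.

I would label the fractions by elution volume only and hold the antibody comparison for two checks. We should inject detergent alone at the sample's concentration to see whether it reproduces the scattering peak. We should also sediment each load and peak fraction through detergent-containing sucrose velocity gradients beside monomer and size standards. True dimers to tetramers will stay near the top, whereas PrP that runs far down must be reported as large multimers.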